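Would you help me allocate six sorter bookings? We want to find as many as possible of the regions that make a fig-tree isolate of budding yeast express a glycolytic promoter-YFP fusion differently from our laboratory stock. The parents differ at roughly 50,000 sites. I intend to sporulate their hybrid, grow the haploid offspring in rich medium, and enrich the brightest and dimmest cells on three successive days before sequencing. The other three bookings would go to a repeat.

Your cells would reach the sorter after only one meiosis, with those variants still in long blocks that are selected on their net effect. In budding yeast reporter crosses, three meioses expose considerably more loci. Two additional sorts don't recover the difference, since they mostly strengthen peaks where they already stand.

Move the bookings back. Sporulate to at least 50%, isolate the spores and mate them overnight on YPD. Continue through a third meiosis with no selection on YFP. The benefit varies from lab to lab, so freeze some first-meiosis offspring to test it in your cross.

At the first booking, bring over a million haploids of one mating type from each population. Gate the central 80% by size, take 100,000 cells per 5% tail of size-corrected fluorescence, and add a fluorescence-blind sort to estimate false discoveries. Use the next two bookings to re-sort each tail in its own direction after 20 hours' regrowth.

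Compare allele-frequency peaks at a matched false discovery rate. Expect more after three meioses, and repeat that design in your last three bookings unless it shows no clear advantage.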